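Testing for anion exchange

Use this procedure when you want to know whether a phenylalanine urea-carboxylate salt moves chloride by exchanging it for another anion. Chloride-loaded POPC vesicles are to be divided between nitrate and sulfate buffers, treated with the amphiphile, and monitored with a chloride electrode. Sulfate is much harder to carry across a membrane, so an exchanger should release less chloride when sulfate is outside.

Each trace comes from injecting a stock into finished vesicles, so it can reflect the stock solvent as well as the external anion. These salts give modest chloride/nitrate exchange from DMSO, but reportedly none of significance from plain water. Two flat traces would reveal nothing about mechanism.

1. Start in nitrate with 10 mol% from a 5 mM DMSO stock, adding more until efflux is clear. You need a signal large enough to show a decrease.
2. At that dose, compare 5 mM stocks in DMSO, water and 95:5 water/ethanol in triplicate on one vesicle batch, because solvent effects are inconsistent between laboratories.
3. Inspect stocks for solids and subtract matched solvent blanks, so that underdosing or leakage does not mislead you.
4. Keep DMSO unless an aqueous stock is at least as effective. Repeat aqueous negatives from DMSO, since they may conceal activity.
5. Run nitrate and sulfate with the same stock and dose, recording solvent and concentration, so that only the anion changes. If corrected efflux drops clearly in sulfate, report support for exchange.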